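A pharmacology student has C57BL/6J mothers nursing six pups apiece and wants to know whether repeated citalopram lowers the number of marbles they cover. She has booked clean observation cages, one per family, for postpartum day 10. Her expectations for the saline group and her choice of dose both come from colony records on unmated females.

Test each mother alone, keeping her pups warm and out of earshot for a fixed period. The reason follows from the count. The observable decrease equals the saline mean minus the drug mean, and since counts cannot be negative, it cannot exceed the saline mean. Pups hold that mean near one of 20 marbles in familiar and unfamiliar cages. Separation raises it, making a decrease measurable.

Unmated females supply neither term, because repeated low-dose citalopram can leave them unchanged while returning separated dams to about one. Evidence is limited, so pilot both terms in dams.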